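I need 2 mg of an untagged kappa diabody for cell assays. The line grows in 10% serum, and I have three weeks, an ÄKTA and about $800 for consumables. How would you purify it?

I'd use a 1 mL Protein L column followed by size exclusion. Protein L binds human kappa I, III and IV but not II, and only some mouse families, so check your sequence and test binding this week.

- Collect supernatant containing 4 to 5 mg, roughly 1 L at 5 mg/L, and filter it.
- Load at 1 mL/min, wash with 20 mL PBS, and elute with 0.1 M glycine, pH 2.7, into one-tenth volume of 1 M Tris, pH 8.5.
- Check for bovine IgG, which can carry over, mainly from adult serum. If present, pass the eluate over Protein G in PBS and keep the flow-through, which holds your Fc-free diabody.
- Isolate the roughly 50 kDa dimer on a borrowed Superdex 75 or 200 in PBS, sterile filter, and check endotoxin. Bovine kappa chains may coelute, so include antigen-negative cells in your assays.

The cartridge and filters should fit your budget. If it doesn't bind, try Protein A for a human VH3 domain, using IgG-depleted serum, or otherwise cation exchange.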